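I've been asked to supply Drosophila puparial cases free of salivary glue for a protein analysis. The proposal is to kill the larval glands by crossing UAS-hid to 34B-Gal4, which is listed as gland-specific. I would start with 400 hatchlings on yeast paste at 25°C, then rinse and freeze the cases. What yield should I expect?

Everything hangs on one label meaning one thing. But a label is only as exclusive as the survey behind it, and it may also apply in places or at stages that nobody inspected. I'm reminded of yeast meiosis, where release of the protein Cdc14 usually signals chromosome separation, yet in certain checkpoint mutants often comes earlier, for unknown reasons. That's only a shared pattern, but it makes me ask where else this driver is on.

Any such cells would receive the death gene along with the glands. That alone wouldn't tell me how bad things get, but the outcome for this cross is known: 34B leaves no surviving larvae, and neither do AB1, C147 or T155. Vital tissues are probably being hit. I should expect no cases, and mustn't infer that glandless ones are unobtainable.

I'll propose GawB-derived hsp70-Gal4 instead, with no heat shock. It runs continuously in larval glands, so hid removes them while allowing pupariation. The cultures will stay at 25°C, and below 30°C during handling, on freshly mixed yeast paste that I keep moist. Survival rates aren't established, so I'll run a pilot, confirming gland loss with nuclear GFP, before promising a yield.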